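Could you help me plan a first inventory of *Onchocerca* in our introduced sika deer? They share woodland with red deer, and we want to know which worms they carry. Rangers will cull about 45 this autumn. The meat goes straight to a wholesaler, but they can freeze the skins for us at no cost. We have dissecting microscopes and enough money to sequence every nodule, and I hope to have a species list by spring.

A list made from those skins could omit a common species and wrongly present another as dominant. In red deer, skinning sorts the nodules: those of *O. jakutensis* come off with the hide, and those of *O. flexuosa* mostly remain over the back muscles. The evidence for this is limited and sika may differ, so design the work to check it.

**Get to the carcasses first.** This matters more than your sequencing budget. Ask to attend skinning before anything is trimmed, and give skin and carcass one number. Take animals as they come, without favouring lumpy ones.

**Examine both surfaces.** Go over the inside of the skin, concentrating on the lower back and thighs. Then follow the carcass fascia from the shoulder blades to the sacrum, and check the thighs. Log each nodule by surface and region. If a carcass has already left, enter it as unexamined.

**Sample for free worms.** A full inventory includes species that make no nodules, such as *O. skrjabini*. Cut skin pieces of roughly 8 by 10 cm at the carpal joints and sternum. Methylene blue will reveal worms, though shaving and subtilisin digestion is more dependable.

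**Identify material from every site.** Combine morphology with nd5 or cox1 sequencing. Do not name worms by location, since even *O. jakutensis* can lie free over the sternum. Bear in mind that *O. garmsi* may have no reference sequence.

**Analyse by tissue.** A table of species against surface will show whether your sika separate as red deer do. Base each prevalence on animals whose relevant tissue was searched. With no positives among n, the upper 95% limit is roughly 3/(n × s), where s is the probability of detecting an infected animal.

If you end up with skins alone, report what you confirmed, describe *O. flexuosa* as inadequately sampled, and give it no limit.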